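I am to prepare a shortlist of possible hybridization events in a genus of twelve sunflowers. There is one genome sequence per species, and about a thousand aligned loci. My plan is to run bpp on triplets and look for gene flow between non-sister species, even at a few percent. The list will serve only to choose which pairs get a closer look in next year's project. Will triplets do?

I would worry if I were claiming weak introgression from single sequences. In Drosophila coding data, decisive bpp support for such an event can come and go with the species included and the other events modelled. For a claim, I would vary both, include every species in one run, and call any disagreement unresolved. But this list only chooses what we examine next, so no conclusion rests on it. Triplets are fast and suit that purpose. I'll run them as planned and hand over the pairs as candidates.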